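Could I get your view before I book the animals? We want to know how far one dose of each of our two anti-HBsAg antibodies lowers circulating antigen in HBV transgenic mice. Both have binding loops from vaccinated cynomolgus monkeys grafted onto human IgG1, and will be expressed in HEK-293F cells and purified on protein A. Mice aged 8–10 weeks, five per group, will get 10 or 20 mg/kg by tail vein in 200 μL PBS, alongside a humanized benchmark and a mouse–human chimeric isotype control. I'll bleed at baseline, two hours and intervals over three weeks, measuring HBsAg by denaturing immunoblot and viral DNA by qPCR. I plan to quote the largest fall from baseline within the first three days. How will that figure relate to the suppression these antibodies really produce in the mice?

The injected antibody travels into every serum sample, so I first considered what it does to your measurement. It could mask HBsAg in a sandwich assay, but denaturation breaks up those complexes, and DNA extraction likewise frees viral genomes for qPCR. Its roughly 25 kDa light chain does run beside small HBsAg, so a cross-reacting secondary could hide some of the fall. Cross-adsorbed detection and an antibody-only lane readily deal with that.

The human Fc also has to work with mouse receptors. Human IgG1 engages mouse Fc gamma receptors and FcRn well, so immune complexes should be cleared. A mouse Fc might give a somewhat different depth, but whatever your antibodies clear is real suppression by those molecules. Mouse responses against the foreign protein generally take about a week, so they could affect the rebound but hardly your first three days.

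Finally, 200 μL of PBS enters roughly 1 mL of plasma. Together with the baseline bleed, that could dilute antigen by roughly 10 to 20 percent initially, and much of the fluid redistributes by two hours. This is at most about 0.1 log, and your isotype group experiences it too.

Your figure should therefore fairly represent peak suppression of circulating antigen in these mice, and I would book them. Quote each animal's log fall and its timing alongside the isotype result. Bleeding at about 24, 48 and 72 hours will limit any underestimate from missing the lowest point, and a vanished band should be reported as a minimum fall.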